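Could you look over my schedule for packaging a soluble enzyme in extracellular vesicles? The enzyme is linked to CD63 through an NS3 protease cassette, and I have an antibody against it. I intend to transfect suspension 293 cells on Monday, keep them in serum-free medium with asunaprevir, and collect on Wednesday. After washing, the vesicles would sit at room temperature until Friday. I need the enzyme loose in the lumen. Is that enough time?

More time is unlikely to help. Vesicles made under the inhibitor carry almost entirely anchored cargo, and it stays anchored through days at room temperature or 37°C. Nobody has established why. Release has to happen before isolation, and an active cassette appears to cut slowly enough to permit sorting too.

On Monday, start the main culture with no asunaprevir. Set up two small extras, one with 3 µM drug and one expressing the enzyme without an anchor.

On Wednesday, keep everything at 4°C through differential centrifugation, iodixanol flotation and a PBS wash. Use the vesicles immediately or put them at −80°C.

On Thursday, blot cells and vesicles. The drug lane locates the fusion, about 60 kDa above the released enzyme, and the unanchored vesicle lane should be almost blank. Divide free signal by total free and fusion signal, and normalize free signal to particle count as well.

On Friday, confirm that proteinase K destroys the free enzyme only when detergent is present. These checks matter because the evidence so far covers just Cre in one cell line.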